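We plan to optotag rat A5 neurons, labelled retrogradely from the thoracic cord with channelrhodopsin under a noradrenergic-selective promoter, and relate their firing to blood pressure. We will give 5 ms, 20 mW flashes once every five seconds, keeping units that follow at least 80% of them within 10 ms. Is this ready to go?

Most people would ask about heating, but with the light on for a thousandth of the time, average power is only 0.02 mW.

I'd look at the all-or-nothing gate. If some true members lack the required signature, that whole subgroup vanishes unnoticed. Spacecraft measurements probably miss phosphate-rich ice grains this way, when spectra omit a sodium line used to recognise salty grains.

Your vulnerable subgroup is cells with little opsin, which may charge too slowly to follow flashes. You could end up with a small sample of high expressers.

In locus coeruleus, selectively labelled cells appear to inhibit their neighbours, so long-pulse responders should count as tagged. Even there labs get mixed results, and for A5 this is only a suspicion.

Pilot ten to twenty 1 s pulses, 15–20 s apart, on your rejects. Look for consistent increases over the preceding second (p < 0.01) with matching waveforms, and run opsin-free controls for these longer exposures. Verify noradrenergic-only expression and collision-test some slow units from the cord. If they prove genuine, let the long pulses assign your tags.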